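A treatment can't act on what it can't reach. That seems to connect today's reading.

In fish retinas, leftover eye jelly leaves the cells beneath it weakly stained. They get missed, which probably explains some low estimates of visual acuity. Counting more sites doesn't help, because the jelly itself has to come off.

In tadpole tails, an internal rod called the notochord stains well for RNA when freshly cut, but poorly once healed over. What looks like falling expression can simply be falling access for the reagents.

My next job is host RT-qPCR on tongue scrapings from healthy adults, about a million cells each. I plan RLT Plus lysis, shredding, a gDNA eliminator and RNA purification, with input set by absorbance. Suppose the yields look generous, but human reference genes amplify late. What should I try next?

I have a covered component too, since tongues carry plenty of walled bacteria. Sputum bacteria probably survive this buffer, which would explain why their DNA gets past the eliminator. If mine do likewise, I'd be counting DNA as RNA and underloading. That's only a suspicion, especially as bacterial RNA also absorbs.

Longer incubations help the tadpoles, but extended DNase would degrade my RNA. I'll attack the covering instead, vortexing half of each sample for 5 minutes in RLT Plus with 0.5 and 1.0 mm ceramic beads. After a minute at 12,000 × g, the supernatant goes onto the eliminator. If I'm right, universal bacterial PCR without reverse transcription should give a band from the untreated half, and none from the bead-treated half or water.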